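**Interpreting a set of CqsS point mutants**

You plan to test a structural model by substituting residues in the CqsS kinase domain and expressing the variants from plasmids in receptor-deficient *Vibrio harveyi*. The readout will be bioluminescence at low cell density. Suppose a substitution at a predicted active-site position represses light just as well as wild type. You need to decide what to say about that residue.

Most people would repeat the light readings and, if they agree, declare the residue unimportant. Repetition won't help, because this reporter exposes dead kinases while some severely weakened variants repress completely, probably because their leftover activity is sufficient.

Test autophosphorylation instead. Purify the mutant and wild type, incubate equal amounts with [γ-32P]ATP for the same time, and compare the bands on repeat gels. This reveals defects in the isolated protein, without measuring its activity in cells.

If the mutant's band is consistently faint, report "impaired in vitro" and keep the residue in your model.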